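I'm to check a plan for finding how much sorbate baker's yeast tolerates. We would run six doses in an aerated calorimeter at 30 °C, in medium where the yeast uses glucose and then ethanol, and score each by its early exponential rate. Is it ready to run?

One number would speak for several things that needn't move together. Such numbers understate local changes, since steady parts mask them and opposing parts offset them. In blood vessel lining, a regulator can silence the signalling protein Rho at the bottom membrane while whole-cell activity holds up.

My early rate blends top speed with nutrient saturation and ignores ethanol growth entirely. I suspect we could pass a harmful dose, though for yeast that needs checking.

An inhibitor can spare the initial rate while altering a later phase, or while shifting maximal rate and affinity in compensating directions. So I'll record complete runs, plot heat flow against cumulative heat, and divide the curves at the transition. Provided heat tracks biomass within each phase, I'll fit its maximal rate and apparent affinity, and compare both with the control's matching phase.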